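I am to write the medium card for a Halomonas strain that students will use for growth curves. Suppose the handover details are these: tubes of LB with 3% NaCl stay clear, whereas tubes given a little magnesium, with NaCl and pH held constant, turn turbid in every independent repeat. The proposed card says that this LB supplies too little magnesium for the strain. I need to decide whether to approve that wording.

Clear tubes alone would not convince me. Halomonas strains listed at low salt sometimes fail in LB at that level, and most of those failures are cured by 8% NaCl alone, so I would ordinarily try salt before blaming a mineral.

Here, though, magnesium itself repeatedly brings growth back with no change in NaCl or pH. That demonstrates the shortage directly. I will approve the wording, put the magnesium dose beside "LB, 3% total NaCl" on the card, and have the students use the supplemented medium.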